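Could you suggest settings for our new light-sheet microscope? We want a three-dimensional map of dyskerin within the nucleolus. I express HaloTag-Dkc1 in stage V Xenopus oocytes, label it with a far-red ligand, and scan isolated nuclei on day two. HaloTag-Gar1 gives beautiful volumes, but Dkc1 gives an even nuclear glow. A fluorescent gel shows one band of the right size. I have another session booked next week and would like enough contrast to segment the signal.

Most people would raise the mRNA dose or the laser power, but neither is likely to help. Your fusion is intact and nuclear, and Gar1 shows that the labeling and optics work. Whatever the microscope, you are asking new dyskerin to join finished nucleoli, where its places are probably taken and rarely vacated. That mechanism is unproven, but tagged dyskerin does accumulate in embryos, so spend your session on those.

1. Keep the construct, and inject 100–500 pg of its mRNA into one- or two-cell embryos. This is only a customary range, so settle on the lowest dose you can see clearly.
2. Include GFP-fibrillarin to outline the compartment, and give siblings HaloTag-Gar1 to check labeling.
3. Label and scan surface cells about a day later, after gastrulation.
4. Subtract background and divide nucleolar by nucleoplasmic signal in unwashed nuclei. Attempt segmentation once that ratio is clearly above one.

The nucleoli will be smaller, so check that you can resolve the detail you need. Reconsider the tag only if embryos fail too.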